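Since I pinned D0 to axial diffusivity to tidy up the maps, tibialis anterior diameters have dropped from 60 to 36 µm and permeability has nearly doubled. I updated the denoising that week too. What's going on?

Pinning D0 is the likelier cause, because axial diffusivity tends to exceed the freely fitted D0. The model then needs more membranes to reach the same radial diffusivity, so fibres shrink, and permeability rises to match the long-time values.

To confirm it, fit one muscle's average curve four ways, with old and new denoising, each with D0 free and pinned.

- If the change follows D0, pin it to a fraction of axial diffusivity. Expect about 0.9 in healthy legs, but calibrate this from your own free regional fits. Noise and short diffusion times can inflate the axial value, so average over times above about 50 ms, expecting roughly 1.7 to 2.1 µm²/ms before scaling. If it rises with time, check that the b-matrices include the imaging gradients.
- If it follows the denoising, look for anatomy in the residuals and altered diffusivities at the longest times. Denoise before any interpolation, and revert if signal is being removed.
- If it needs both, the new denoising has probably shifted axial diffusivity, so compare those maps directly.

Constraining tau around the regional estimates steadies the maps further, but permeability then mostly reflects D0 and those bounds.

Although 60 µm is more plausible for adult human tibialis anterior, even random parameters give realistic sizes, and tidier maps don't establish accuracy either. Vary D0 by 10% each way and inspect the residuals. If diameter swings while the fit stays equally good, use one D0 rule throughout, treat sizes as relative, and report radial diffusivity alongside them.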